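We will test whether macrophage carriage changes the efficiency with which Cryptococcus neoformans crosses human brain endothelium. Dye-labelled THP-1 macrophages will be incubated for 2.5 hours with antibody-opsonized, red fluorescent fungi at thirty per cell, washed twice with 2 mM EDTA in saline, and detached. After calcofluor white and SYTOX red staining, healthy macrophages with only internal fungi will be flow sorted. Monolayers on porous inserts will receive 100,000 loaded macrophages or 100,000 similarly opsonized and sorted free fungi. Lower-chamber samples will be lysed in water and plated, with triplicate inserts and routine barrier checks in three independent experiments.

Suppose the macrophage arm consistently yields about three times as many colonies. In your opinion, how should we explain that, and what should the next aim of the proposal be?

Colony counting measures crossing efficiency straightforwardly when each particle added, and each particle that crosses, represents one viable organism. Sorted free yeast approximately meet that condition. Loaded macrophages need not, because the sort selects cells with internal fungi without requiring exactly one, and water lysis releases the passengers to form separate colonies.

Thirty antibody-opsonized fungi per cell for 2.5 hours strongly favours multiple uptake. A rough average of two to four fungi per positive macrophage is plausible, and EDTA washing and calcofluor exclusion deal only with external ones. An average of three would explain the entire result. For illustration, if 1% of particles crossed in each arm, 1,000 free yeast would give 1,000 colonies, while 1,000 macrophages would give 3,000. The fraction of fungi crossing would be identical, and barrier checks would look normal. Even an average load of 1.5 would reduce the apparent advantage to twofold.

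The method also assumes similar multiplication in both arms. Cryptococcus can bud inside macrophages, and one extra doubling would contribute another factor of two. Free fungi also grow, however, and macrophages may restrain some of theirs, so this is a less certain contribution, mainly relevant to long incubations.

The threefold excess is therefore most plausibly explained, largely or wholly, by more fungi being delivered per particle, and does not yet show that carriage improves crossing. The next aim should be to establish efficiency per viable fungus and per crossing event. Aliquots of both sorted inputs should be lysed and plated, fungi per macrophage counted microscopically, and parallel wells used to measure growth over the assay. The comparison should then be repeated at matched input colony counts, ideally with lower loading or a verified single-fungus gate, and with intact loaded macrophages counted in the lower chamber before lysis. An aim on the mechanism of enhanced Trojan horse transit is justified only if an advantage survives those corrections.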